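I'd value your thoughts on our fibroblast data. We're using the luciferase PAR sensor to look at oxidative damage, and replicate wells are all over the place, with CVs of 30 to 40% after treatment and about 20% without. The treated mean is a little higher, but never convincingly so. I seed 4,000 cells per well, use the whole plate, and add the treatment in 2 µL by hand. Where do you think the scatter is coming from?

My best bet for the extra scatter is the 2 µL addition, on top of a 20% baseline from edge effects and seeding. I'd tackle the causes in this order:

1. Small additions give uneven doses. They are hard to pipette, and cells under the drop get a burst of concentrated oxidant. Add 25 µL of a 5× solution to 100 µL with a multichannel, treating vehicle wells identically. If it's peroxide, dilute it fresh and use pyruvate-free medium, since pyruvate destroys it.

2. Timing differs between wells. PAR often peaks within 5 to 15 minutes and then falls, so slow dosing adds scatter and a late read can miss the peak. Dose in reading order and, if the assay is live-cell, preload luciferin and read every two minutes for 45 minutes.

3. Edge wells evaporate and change temperature faster. Assuming a 96-well plate, fill the perimeter with PBS and use the inner 60.

4. The cells may be uneven or too sparse. Try 8,000 to 10,000 per well, remix the suspension often, and rest the plate for 20 minutes at room temperature before incubating so they settle evenly.

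Before running anything, plot your existing data as plate maps. A ring suggests edge effects, a gradient in dosing order suggests timing, and random scatter suggests pipetting. If untreated wells are only a few times brighter than blanks, low signal is contributing too.

Then run one plate comparing 2 µL and 25 µL additions at the same final dose, at both cell densities, with six treated and six vehicle wells each. CVs of 10 to 15% are a reasonable goal.

The small response could mean too much oxidant, since peroxide above roughly 50 µM can suppress the light from split-luciferase PAR sensors. The limit may differ in your fibroblasts, so try twofold steps from about 3 to 200 µM and pick a dose on the rising part of the curve. Run it with and without an hour's pretreatment with 1 µM olaparib, which should block the rise. If that is flat too, a PAR blot at ten minutes can show whether the cells are making PAR that the sensor is missing. Pretreat those cells with a PARG inhibitor, or the blot may miss a modest response.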